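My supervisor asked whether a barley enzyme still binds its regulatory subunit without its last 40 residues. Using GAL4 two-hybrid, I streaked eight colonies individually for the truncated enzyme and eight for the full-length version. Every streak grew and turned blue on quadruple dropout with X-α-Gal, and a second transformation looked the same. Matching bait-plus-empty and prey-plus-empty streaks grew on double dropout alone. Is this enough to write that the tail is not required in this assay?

Yes, you can write that. The sampling worry in deletion mapping arises when a construct looks negative after only a few colonies have been tried. Some real interactions show up in just one colony in five to one in twenty, so an apparent loss of binding needs 50–100 separately scored colonies before it carries much weight.

The deciding fact here is that every streak of your truncation responded. You are claiming that the interaction is retained, and you saw it in each colony across two transformations, with viable controls that did not activate the reporters. Streaking another hundred would be very unlikely to change that conclusion.

Present the plates in the usual way, give the number positive and the number tested for each construct and control, and state that the last 40 residues are not required for the two-hybrid interaction. Stop short of saying that the two versions bind equally well. The tail could contribute some affinity without changing how these plates look, and settling that would take a quantitative binding assay.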